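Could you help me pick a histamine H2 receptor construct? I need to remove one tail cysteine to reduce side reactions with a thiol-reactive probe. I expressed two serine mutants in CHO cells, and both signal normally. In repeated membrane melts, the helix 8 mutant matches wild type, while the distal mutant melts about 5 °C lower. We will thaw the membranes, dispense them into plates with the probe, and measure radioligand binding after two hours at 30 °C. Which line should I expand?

Your binding plates will contain membranes, the same material you used for the melts. That makes your ranking the relevant one, so expand the helix 8 mutant.

A helix 8 cysteine often carries palmitate, and replacing it deserves caution when a receptor is going to be purified. The loss can look harmless in a bilayer and then prove strongly destabilizing in detergent. A purification project would therefore need every functional candidate compared in its final detergent, with the acylation site mapped by mass spectrometry. Your receptor is never extracted, so that work would not inform your choice.

Prepare a pilot batch of mutant membranes alongside wild type, and freeze and thaw both as you intend to for the assay. Run saturation binding to confirm adequate receptor density and normal affinity. Next, hold samples for two hours at 30 °C and compare their specific binding with that of freshly thawed samples. Check also that the substitution reduces the probe's side reactions. If those results are acceptable, make the full batch.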